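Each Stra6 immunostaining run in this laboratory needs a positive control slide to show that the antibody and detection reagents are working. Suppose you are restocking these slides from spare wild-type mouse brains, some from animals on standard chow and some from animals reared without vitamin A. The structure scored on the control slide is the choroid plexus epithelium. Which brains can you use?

1. Choose brains by preservation, regardless of diet. Intake matters for vessels of the accumbens shell and ventral cochlear nucleus, where Stra6 depends on vitamin A and testing its induction means depleting, deleting RARγ and then refeeding. This slide is scored on choroid plexus epithelium, which keeps its Stra6 when vitamin A is withheld.
2. Cut sections through a ventricle and confirm that plexus is present, so that missing tissue cannot be mistaken for failed staining.
3. Match fixation and section thickness to the experimental slides, because both affect antibody labelling.
4. Stain one section with every run, beside a neighbouring section without primary antibody. The pair separates antibody-dependent signal from detection background.
5. Accept the run when the epithelium stains clearly and its neighbour is blank. If the epithelium is negative, check the reagents and tissue handling, since the donor's vitamin A intake would not explain it.

Restock the box from the best-preserved brains in either diet group.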